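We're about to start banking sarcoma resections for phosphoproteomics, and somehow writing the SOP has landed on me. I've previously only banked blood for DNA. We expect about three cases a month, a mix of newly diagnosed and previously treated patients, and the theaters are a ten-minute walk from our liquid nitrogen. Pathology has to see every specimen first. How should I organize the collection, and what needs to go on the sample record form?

Take the freezing to the specimen, because phosphorylation changes within minutes. At three cases a month, one person with a charged dry shipper can attend each resection.

1. Confirm consent and alert theater and pathology the day before. Name a backup collector.
2. Have the specimen sent fresh, without formalin, for immediate review, ideally beside theater.
3. Let the pathologist select viable tumor once margins and diagnostic needs are secured.
4. Freeze three to six pieces of 50 to 100 mg in separate prechilled cryovials, without OCT. Fix an adjacent piece for histology.
5. Aim to freeze within ten minutes of excision, and flag anything over thirty. If review routinely takes longer, ask about pathology-approved cores in theater.
6. Store at -80°C or in nitrogen vapor, split between freezers.

The form should record:

1. Identify the case by study ID, consent, subtype, grade, site and primary, recurrent or metastatic status.
2. List prior drugs and radiotherapy, with doses, last treatment dates and current medications. Keep previously treated cases distinct even after long gaps.
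3. Enter clock times for anesthesia, tourniquet or vessel clamping, excision, pathology receipt and freezing.
4. Note each piece's position, weight, tumor content, necrosis, holding temperature, storage location, collector and any thaws or deviations.

Do a timed dummy run before your first patient.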